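A treatment can provoke a response and also suppress the reaction that reveals it. Hydrogen peroxide makes cells build poly(ADP-ribose), a DNA damage signal that a split-luciferase sensor reports as light. At standard positive-control doses the polymer forms but the light is suppressed, possibly through oxidation. The experimenter may then throw away a working sensor.

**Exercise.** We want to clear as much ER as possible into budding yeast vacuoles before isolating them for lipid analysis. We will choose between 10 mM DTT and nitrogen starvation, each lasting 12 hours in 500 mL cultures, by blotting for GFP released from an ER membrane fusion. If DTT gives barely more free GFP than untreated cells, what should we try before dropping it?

**Solution.** The inducer is present while the reporting reaction runs, so a faint signal could mean that either has failed. ER in the vacuole matches the polymer, proteolytic release of GFP matches light production, and DTT matches peroxide. The analogy only raises the question, but it is known that 8 mM DTT blocks this yeast's vacuolar proteases. Vacuoles rich in ER could yield little free GFP, and we might reject the better preparation.

With the sensor, one simply uses less peroxide. Here we need to know what the chosen dose delivers, and no correction factor is established.

Since cleavage may put DTT and starvation in the wrong order, look at delivery directly. Counting autophagosomes would also shortchange DTT, whose ER whorls enter the vacuole without them. Image GFP and a vacuole lumen marker in all three conditions at 12 hours. Calculate background-corrected vacuolar over whole-cell fluorescence, and subtract the untreated ratio. As this estimate is unvalidated and varies with vacuolar pH, confirm the choice by looking for vacuolar ER in electron micrographs.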